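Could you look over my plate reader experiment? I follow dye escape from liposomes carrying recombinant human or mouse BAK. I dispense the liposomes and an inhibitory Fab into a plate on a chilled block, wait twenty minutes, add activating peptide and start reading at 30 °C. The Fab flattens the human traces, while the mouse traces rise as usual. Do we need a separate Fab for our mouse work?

Change the order before changing the Fab. Hold the plate at 30 °C for about half an hour with Fab present, then inject the peptide. Run your chilled version for comparison, with both species on each plate. Keep warm, peptide-free wells with and without Fab to track spontaneous leakage.

Mouse BAK may bind too slowly in the cold, perhaps because a loop must uncover the epitope, although that explanation is unproven. Warming during the read comes too late, since activation is underway and escaped dye stays out. Judge the Fab from the prewarmed wells.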